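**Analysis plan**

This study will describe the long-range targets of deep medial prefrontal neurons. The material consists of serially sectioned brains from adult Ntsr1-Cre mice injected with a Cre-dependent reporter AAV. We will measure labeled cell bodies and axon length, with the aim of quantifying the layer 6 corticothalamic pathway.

The signal arises when Cre switches on the reporter in infected neurons, whose identity can change between cortical areas. Prefrontal reports conflict and rest on few animals. They describe either sparse layer 5a cells densely innervating accumbens, without layer 6 labeling (GN220), or predominantly layer 6 corticothalamic cells with scattered layer 5 cells (a line listed as GN209). The role of founder line is untested. An analysis limited to thalamus could therefore miss a major projection and exclude valid animals.

We will document our founder line and determine its pattern directly. Reporter-immunostained somata will be counted by layer against calbindin, Ctip2 and FoxP2. Those between the calbindin and Ctip2 bands will be assigned to layer 5a, and those within the FoxP2 band to layer 6.

We will survey sections at 300-micrometer intervals and always image both nucleus accumbens and mediodorsal thalamus. Densities, defined as axon length per imaged volume, will be compared as within-animal ratios. Absent thalamic axons will be interpreted alongside cell counts and will never alone justify exclusion.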